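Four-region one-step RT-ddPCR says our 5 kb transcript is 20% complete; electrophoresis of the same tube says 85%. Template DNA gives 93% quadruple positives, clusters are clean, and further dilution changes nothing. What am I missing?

You're probably seeing reverse transcription dropout, which your DNA control can't reveal. If each region is detected independently 70% of the time, 85% intact RNA gives only about 20% quadruple positives, regardless of dilution.

Check the partial patterns at low occupancy. Breakage leaves contiguous regions, so frequent droplets with both ends but a missing middle indicate dropout. Among droplets positive for both ends, the fraction detecting each internal region estimates its efficiency.

Try heating the RNA at 65 °C for five minutes and snap-cooling, then reverse transcribing for 60 minutes at 50 °C. Move weak assays away from structured regions, or run just the two end assays with Poisson-corrected linkage. Alternatively, partition cDNA made with SuperScript IV and one gene-specific 3′ primer, which keeps regions on one strand, though this is uncertain beyond about 3 kb. Both workflows vary between labs, so validate on RNA of known integrity. If dropout persists, model it or normalise to a full-length reference RNA.

If the partials are overwhelmingly contiguous, run fully denaturing electrophoresis, since folding can conceal nicks.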